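Plates containing diaminopimelate, a component of bacterial cell walls, support *E. coli* mutants that cannot make their own. The same supplement fails to yield equivalent mutants of *Vibrio natriegens*, possibly because these cells cannot take it up. More generally, surrounding a specimen with a substance does not ensure delivery, even when it does in another species.

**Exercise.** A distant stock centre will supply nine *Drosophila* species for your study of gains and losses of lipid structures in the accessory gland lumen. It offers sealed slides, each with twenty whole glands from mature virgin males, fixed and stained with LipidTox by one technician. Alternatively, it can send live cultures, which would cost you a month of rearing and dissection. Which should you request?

**Solution.** The dye corresponds to the supplement, and the gland wall to the bacterial envelope. Poor entry is conjecture in the bacterium, but a fixed gland really can bar dye in one fly species while its relatives let it through. A dark lumen could thus become a spurious evolutionary loss, and sealed slides would leave you unable to test it.

Request the cultures, because twenty negative whole mounts still earn only the code "unknown". Unlike a bacterium that must stay alive, a gland can simply be pierced. For each negative species, puncture fresh preparations, stain with LipidTox at 1:50 for an hour, and inspect the remaining secretion near the hole, with a positive species treated alike. Reserve "absent" for species whose exposed contents stay negative with both this dye and LysoTracker Deep Red, and whose lumens show no comparable structures by differential interference contrast.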